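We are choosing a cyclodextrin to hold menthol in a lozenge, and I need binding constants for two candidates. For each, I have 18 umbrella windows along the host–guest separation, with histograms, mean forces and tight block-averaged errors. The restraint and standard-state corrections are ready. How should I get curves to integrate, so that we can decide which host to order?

The usual approach takes block errors as the fitting noise, which leaves no allowance for model mismatch. A Gaussian process may then shrink its length scale and carve false wells. Binding constants depend exponentially on well depth, so your ranking could flip.

For each host, sample four parameters jointly: kernel length, kernel amplitude, one histogram noise variance and one force noise variance. Use broad priors on their logarithms, permitting noise well above your block estimates. Integrate the Boltzmann factor of each drawn profile. Validation is thin, so check the wells against weighted histogram analysis.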